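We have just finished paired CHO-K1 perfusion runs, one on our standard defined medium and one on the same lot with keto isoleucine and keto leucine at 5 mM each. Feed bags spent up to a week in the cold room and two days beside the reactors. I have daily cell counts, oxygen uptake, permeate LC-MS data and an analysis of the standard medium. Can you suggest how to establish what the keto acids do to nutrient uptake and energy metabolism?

A permeate concentration is what remains after mixing, storage, reactions in the vessel and consumption by cells. Your keto acids can act at the very first stage. Keto isoleucine can substantially deplete riboflavin in fresh medium, and keto leucine may promote its breakdown too. Using the standard medium as both inlets would assign that loss to the cells. Thiamine forms adducts when warm but is essentially spared.

First, quantify riboflavin in both finished media with an isotope-labeled standard. Follow cell-free samples through the cold week, the two days beside the reactors, and culture conditions. Little is known about the rate or extent of loss, so this time course is essential.

Next, multiply each reactor's own inlet-minus-outlet concentration by its perfusion rate, subtract the in-vessel chemical loss rate, and divide by viable cell density.

Finally, if the feeds differ beyond assay variability, run a supplemented culture with riboflavin restored and verified. Respiration depends on flavin cofactors, so see which metabolic changes persist before ascribing them directly to the keto acids.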